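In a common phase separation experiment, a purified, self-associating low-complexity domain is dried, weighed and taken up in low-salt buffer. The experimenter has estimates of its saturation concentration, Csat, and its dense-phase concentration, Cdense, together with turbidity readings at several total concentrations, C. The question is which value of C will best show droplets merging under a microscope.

Choosing the highest C confuses condensed volume with droplet growth. Conservation gives C = φCdense + (1 − φ)Csat, so the volume fraction is φ = (C − Csat)/(Cdense − Csat). Neither size nor fusion appears. If sticky droplets stall early, extra protein can yield smaller particles that scatter less, and dilution can enlarge them and cloud the sample. Hence clarity cannot locate Csat.

Instead, double C stepwise from the first appearance of droplets, holding pH and age equal, and select by observed merging. Expect a narrow, modest optimum, though freely equilibrating condensates may simply keep growing.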